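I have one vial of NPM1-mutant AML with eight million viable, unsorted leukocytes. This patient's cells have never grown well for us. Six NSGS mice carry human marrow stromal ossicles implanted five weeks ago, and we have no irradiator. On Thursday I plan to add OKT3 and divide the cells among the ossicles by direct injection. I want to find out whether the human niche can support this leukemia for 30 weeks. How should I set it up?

Put the cells into the tail vein on Thursday. With OKT3 as your only safeguard, direct injection can let the patient's T cells expand and cause graft-versus-host disease before this reluctant leukemia takes. Intravenous AML settles in established ossicles roughly as well, and you will not need an irradiator.

Mix your eight million cells with 8 µg OKT3 for 15–30 minutes and skip the wash. Give 0.7 million each to your six mice and to four without ossicles, which will show whether the niche helps.

Record weight and condition regularly. Every month, stain blood for human CD45, CD3, CD33, CD34 and CD14. Among human CD45-positive readouts, 1% bearing CD33, CD34 or CD14 marks engraftment, while 1% bearing CD3 warrants closer welfare checks.

At week 30, or an earlier humane endpoint, process every ossicle and the marrow separately even if blood was negative. Confirm the NPM1 mutation in sorted blasts.

The supporting data are slim and other groups report mixed outcomes, so use your CD3 measurements to verify control.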